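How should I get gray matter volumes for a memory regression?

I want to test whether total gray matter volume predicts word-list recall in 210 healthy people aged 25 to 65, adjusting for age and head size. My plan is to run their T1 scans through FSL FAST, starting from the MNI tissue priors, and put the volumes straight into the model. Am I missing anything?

Your predictor depends on the segmentation, and that MNI start gives poorer agreement with manual labels than having no priors at all. Making a cohort average from those results only removes part of the error.

Run FAST prior-free first. Within each decade of age, register the tissue maps to a common template and average them. Then resegment each person with their decade's priors (`-A`), the transform to their scan (`-a`) and priors retained in the final classification (`-P`). This improves gray matter overlap beyond the first run, so take your regression volumes from the second.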